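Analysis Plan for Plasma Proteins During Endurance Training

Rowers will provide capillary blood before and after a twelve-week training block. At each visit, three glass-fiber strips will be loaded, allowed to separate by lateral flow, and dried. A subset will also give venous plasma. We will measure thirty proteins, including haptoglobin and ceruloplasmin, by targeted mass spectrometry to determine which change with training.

The analytical sample will be one full-width piece spanning 5 to 20 mm from the red-cell boundary, entirely within the plasma zone. We will exclude the nearest 5 mm because its protein yield per area can approach twice that of the remainder. Including varying amounts of it could mimic a training effect. Cut positions will stay fixed because a milder decline persists downstream.

As this window is not widely validated, we will first measure unnormalized recovery in consecutive 5 mm sections of triplicate strips from at least two rowers, and adjust it if needed. Volume will equal area times a factor calibrated against venous plasma.

We will plot each protein's relative deviation from its replicate mean. Where a strip's proteins shift together, responses will be multiplied by the mean total protein for that rower and visit, divided by the strip's own total. Raw values will also be reported, and we will not scale across visits, which would erase real changes in total protein.

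Each target must show a replicate coefficient of variation below 20%. Bias will be judged from its strip-to-liquid ratios across rowers.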